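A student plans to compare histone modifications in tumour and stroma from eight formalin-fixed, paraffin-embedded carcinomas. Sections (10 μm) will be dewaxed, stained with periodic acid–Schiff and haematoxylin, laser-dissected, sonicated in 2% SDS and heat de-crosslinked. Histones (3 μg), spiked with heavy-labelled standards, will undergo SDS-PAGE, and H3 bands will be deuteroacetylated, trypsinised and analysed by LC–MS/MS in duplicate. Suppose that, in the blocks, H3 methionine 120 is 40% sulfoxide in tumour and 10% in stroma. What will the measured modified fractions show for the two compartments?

Both compartments will show heavily oxidised methionine 120, probably approaching complete oxidation, and the true difference of 40% against 10% will be largely or wholly erased.

The cause is the stain. Haematoxylin might seem the concern because it binds chromatin, but it binds reversibly and is largely removed by SDS extraction and electrophoresis. Periodic acid, however, readily oxidises thioethers to sulfoxides. It is applied in large excess for minutes and easily penetrates a 10 μm section, so it will convert the remaining methionine in tumour and stroma alike, possibly taking some on to the sulfone.

Sulfoxide made during staining has the same 16 Da mass increase as that already in the block. The heavy standards are added afterwards and cannot correct for it, and duplicate runs will only reproduce it. Lysine methylation and acetylation should be largely unaffected.

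To measure this site, the student should dissect unstained sections, using an adjacent stained section as a guide, and block or isotopically label unoxidised methionine early to control oxidation during later handling.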